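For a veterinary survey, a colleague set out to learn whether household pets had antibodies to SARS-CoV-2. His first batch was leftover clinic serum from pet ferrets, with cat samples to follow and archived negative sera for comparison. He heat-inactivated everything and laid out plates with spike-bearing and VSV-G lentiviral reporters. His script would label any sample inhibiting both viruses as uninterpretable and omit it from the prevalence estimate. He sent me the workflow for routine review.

The detail that stands out is that the first batch comes from ferrets. Their serum can neutralize VSV-G nonspecifically after heating, and adding receptor-destroying enzyme is no assured remedy. His script could therefore exclude animals with real spike antibodies and distort the estimate.

I recommended starting with RdPro, an RD114-derived envelope, for the ferrets. The evidence is narrow and comes from influenza work, so he should verify it in pets. The cats need their own test of both envelopes, since neither ferret inhibition nor the suitability of both envelopes for mice predicts their behavior.

For each species, he should titrate several known positive and negative sera against both controls in his own assay, including the strongest serum concentration. After subtracting background, he should divide each signal by that virus's no-serum signal. A usable control stays close to one, within no-serum replicate variation, and shows no trend with dose. Exclusion rules come afterward.

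Where RdPro is flat and negative sera spare the spike virus, reduced VSV-G alone is no reason to omit a ferret.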